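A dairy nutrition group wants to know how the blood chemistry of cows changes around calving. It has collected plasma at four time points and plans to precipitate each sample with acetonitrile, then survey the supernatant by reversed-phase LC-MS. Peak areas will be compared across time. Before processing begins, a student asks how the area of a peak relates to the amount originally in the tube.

A quick reading would equate peak area with the total amount present, overlooking anything discarded with the protein.

Suppose a metabolite has total amount T, a fraction b is bound to carriers, and a fraction q of that is pelleted. With instrument response k, the area is kT(1 − bq). Binding therefore lowers the signal, and variation in q between tubes adds noise. Reducing b addresses both, but only before precipitation. Acid added to the separated extract cannot reach the pellet.

This model is unproven, but it fits the benefit of acidifying first. The dose is empirical: 1% formic acid by volume, with less falling short and no extra gain up to 5%. Adding volume a of an S% stock to plasma volume V requires Sa/(V + a) = 1, so a = V/(S − 1).

Thus 72 µL of plasma takes 8 µL of 10% acid. Mix, rest briefly on ice, add 320 µL of cold acetonitrile, chill and centrifuge. Signals should rise in both polarities, with steadier replicates primarily in positive mode. Confirm this in bovine plasma using five pooled aliquots per preparation.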